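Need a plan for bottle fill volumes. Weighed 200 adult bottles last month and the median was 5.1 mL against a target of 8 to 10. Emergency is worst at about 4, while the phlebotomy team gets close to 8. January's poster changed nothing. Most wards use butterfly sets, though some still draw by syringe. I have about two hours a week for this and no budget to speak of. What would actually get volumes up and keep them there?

Put your two hours into monthly feedback by unit, paired with a fill mark on the bottle. Start with Emergency alone. Your phlebotomists show that the target is achievable, and feedback with bedside coaching usually lasts better than posters.

First, watch a few Emergency draws. The likeliest problem is that staff cannot see when to stop. For butterflies, have them mark 10 mL above the broth level, hold the bottle upright and fill to the line, aerobic first, because the vacuum does not measure the dose. For syringes, stock 20 mL sizes and teach 10 mL per bottle. If one small syringe is being shared with other tests, cultures should be filled first.

Borrow a phlebotomist for five-minute demonstrations at handover, and recruit a nurse to own the project locally. Each week, weigh about 20 bottles, subtracting the average empty weight for that type and allowing for the removed cap. Check whether your instrument can estimate volumes, as that could save the weighing.

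Send managers their median and percentage reaching 8 mL, aiming for 80%. Add another ward every month or two, and put the technique into induction so that it survives turnover.

If Emergency has not moved in three months, ask for phlebotomy cover at peak times and add an underfill comment to reports. Track contamination alongside volume.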